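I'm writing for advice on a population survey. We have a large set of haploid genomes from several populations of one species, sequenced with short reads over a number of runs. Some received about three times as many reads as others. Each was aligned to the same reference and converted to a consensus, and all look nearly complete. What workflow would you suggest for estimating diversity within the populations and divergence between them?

Start by finding out how much depth a genome needs, because a nearly complete consensus can still be biased toward the reference.

After quality-masking each genome, calculate the fraction of mutually called sites at which each pair differs. Choose a fixed panel about equally related to every population. Then see how distance to that panel, and to the reference, changes with depth. Admit genomes to the main analysis only from the depth where those curves become nearly level. Their mean within-population distance is π, and their mean between-population distance is Dxy.

Tolerate missing calls throughout. Insisting on sites present in almost everyone can also level the curves, but does so by preferentially deleting variable sites, potentially most of them.

For a population without two admitted genomes, give π as a proportion of that in depth-matched genomes from one well-sampled population, over matching regions.

Should a remaining trend be comparable to your population differences, fit it as f and multiply by f(standard depth)/f(observed depth). Put more trust in contrasts than in absolute values.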